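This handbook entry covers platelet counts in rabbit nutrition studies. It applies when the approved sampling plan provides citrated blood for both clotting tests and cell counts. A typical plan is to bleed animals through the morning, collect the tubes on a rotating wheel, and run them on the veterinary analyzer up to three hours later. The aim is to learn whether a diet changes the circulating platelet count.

The number on the analyzer reflects both the animal and what happened in the tube. Platelets that clump while waiting drop out of the count. Human citrate blood loses about 30% this way in three hours of gentle rotation. Rabbit blood need not follow that figure, but a similar loss would make the animals bled first look deficient.

1. Request an EDTA aliquot where the study allows it and the animal's platelets do not clump in it. In human blood, EDTA counts hardly change even on a wheel.

2. Keep citrate tubes off the wheel. Invert at collection, stand them upright, and invert again only just before counting, because continuous movement increases the loss.

3. Count citrate immediately and multiply by 1.1. The factor covers dilution alone, and even resting human tubes lose about 15% in three hours.

4. Do not excuse a short spell on the wheel because the smear looks clear. Rotated human citrate is about 10% down in fifteen minutes, and if very small aggregates are responsible, routine smear scoring would miss them.

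5. If delay is unavoidable, try a separate magnesium sulfate tube, kept still and counted by fluorescence. It holds human counts for three hours, which makes it a reasonable candidate for rabbits.

6. Check any proposed holding procedure before adopting it. Count paired tubes from about ten rabbits at once, give one of each pair the proposed handling, keep the other upright and still, and recount after the full delay. The resting tube separates the effect of time from that of motion.

7. Approve only handling that averages within about 4.5% of the fresh counts. Remove agitation if it fails, and shorten the delay if resting tubes fail as well.

8. Record the handling beside any low result from an agitated tube and repeat on fresh blood counted promptly. Losses vary too widely for a fixed adjustment.

Until a holding procedure is approved, count each rabbit's sample before bleeding the next.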